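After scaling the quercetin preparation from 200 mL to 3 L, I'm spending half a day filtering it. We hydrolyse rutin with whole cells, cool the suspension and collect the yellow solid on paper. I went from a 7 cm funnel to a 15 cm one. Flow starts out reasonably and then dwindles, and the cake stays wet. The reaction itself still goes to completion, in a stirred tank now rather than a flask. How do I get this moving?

The main problem is that you've outgrown the funnel. Volume rose 15-fold but area only 4.6-fold, so the cake is over three times deeper and should take roughly ten times longer. Matching the original loading takes a 27 cm funnel, or three to four loads on your present one with fresh paper each time.

Cells probably make it worse by compressing into the gaps, and the impeller may be producing finer crystals. Check a drop under the microscope and let 100 mL stand in a cylinder for an hour. If yellow solid settles beneath a cloudy liquid, settle the whole batch, siphon off the cells, resuspend in water and repeat before filtering. Filter the same day, and start with gentle vacuum, because full suction packs the cake tight.

If you see tiny needles that barely settle, feed the rutin in portions next time and stir only enough to suspend it. An hour at 60 to 70 °C after conversion, followed by slow cooling, may coarsen them further. Keep the pH slightly acidic, since quercetin oxidizes in alkali. About 1% quercetin seed added early might help, but seeding a cell broth can also worsen clogging, so first time the filtration of small seeded and unseeded batches.

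For a batch that's already stuck, stir in 10 to 20 g/L of Celite and filter on a precoated pad, or centrifuge it. Then extract the solids with hot ethanol, filter, concentrate and add water to crystallize the quercetin.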